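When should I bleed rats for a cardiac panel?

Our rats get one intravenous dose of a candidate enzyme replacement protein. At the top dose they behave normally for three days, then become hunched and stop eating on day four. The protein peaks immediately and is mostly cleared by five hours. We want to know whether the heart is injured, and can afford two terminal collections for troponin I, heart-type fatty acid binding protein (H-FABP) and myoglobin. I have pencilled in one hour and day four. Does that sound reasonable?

Move your two collections to about 24 and 48 hours, while the rats still look well. If you can stretch to a third, put it at 6–8 hours.

Both of your proposed samples could be normal in a rat with a damaged heart. At one hour, injury may not have started. By day four, the cells may have stopped leaking and the markers may have left the blood, although the damage remains. Your protein's fast clearance does not locate the rise, because leakage can continue for a day or more after exposure ends.

I would set it up this way.

1. Confirm from your pilot notes how long the rats look normal. If signs ever begin near 24 hours, bring that collection forward.
2. Keep both main times. Labs disagree on whether troponin falls after about 36 hours or is still clearly raised at 48, and this pair covers either pattern.
3. Give each time its own vehicle group, bled identically. Avoid cardiac puncture if you can, since the needle injures heart muscle.
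4. Look for agreement across the panel, but trust troponin most. H-FABP and myoglobin also come from skeletal muscle.
5. Put some heart into glutaraldehyde for electron microscopy, including from any rat euthanized for illness. Routine histology can look normal despite injury, so it cannot be counted on to rescue a mistimed bleed. Neither clean slides nor a normal echocardiogram should overrule raised troponin.
6. Add day four only once the earlier times are covered. Markers are sometimes high during illness, but a normal value then excludes nothing.

These times rest on limited work with one protein agent in other species, so check them in your rats. When animals are available, sample at roughly 2, 6, 12, 24, 36, 48 and 72 hours, within humane endpoints, and keep the earliest clear rise plus a later time that is still high. Report any negative as applying only to the hours you sampled.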